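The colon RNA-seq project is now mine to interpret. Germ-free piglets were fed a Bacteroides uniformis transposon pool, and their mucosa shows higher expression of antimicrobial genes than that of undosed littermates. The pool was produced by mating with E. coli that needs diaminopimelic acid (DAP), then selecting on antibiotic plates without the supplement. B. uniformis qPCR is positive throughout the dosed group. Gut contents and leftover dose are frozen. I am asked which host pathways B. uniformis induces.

Host transcripts reflect whatever lived in the gut, and that might include the mating donor. It can survive this selection, and neither Bacteroides primers nor undosed littermates would expose it. I have no reliable figure for the risk, so I need to look.

My priority is shotgun profiling of the gut contents, with littermate samples, extraction blanks and a donor spike as controls. I will confirm any E. coli through donor-specific markers and culture, because dead cells also leave DNA. Multiplying genome-size-adjusted read shares by flow cytometry totals will give cells per gram.

I will also incubate the leftover dose in air on plates with and without DAP. Colonies confined to supplemented plates implicate the donor, while others suggest an escapee or contaminant. Even with bare plates, I will test the piglets.

Finding only B. uniformis lets me report monocolonisation with a detection limit. Finding donor means reporting both loads as a mixed exposure, and reproducing the expression changes with pure B. uniformis before crediting that species.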